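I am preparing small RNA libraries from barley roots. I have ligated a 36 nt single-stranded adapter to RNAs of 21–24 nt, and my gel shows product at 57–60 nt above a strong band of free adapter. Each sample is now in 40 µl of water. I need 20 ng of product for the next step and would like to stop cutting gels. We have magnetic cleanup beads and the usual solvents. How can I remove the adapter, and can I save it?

Use SPRI beads at 7.5% final PEG, and let the isopropanol concentration set the size cutoff. Simply adding a generous splash is unreliable because binding depends steeply on length. Half recovery of single-stranded DNA takes about 39% isopropanol at 58 nt, but about 48% at 37 nt.

1. Start at 41%. Expect roughly four-fifths of a strand your product's length to bind, along with about a tenth of the adapter. Going lower favors purity, and going higher favors yield.

2. Calculate the total volume as V = X/(0.625 − Q/100), where X is the sample volume and Q is the isopropanol percentage. Add 0.375V of bead suspension (20% PEG, 2.5 M NaCl) and QV/100 of pure isopropanol. Your 40 µl needs 69.8 µl of beads and 76.3 µl of isopropanol. Pipette carefully, since three percentage points can double recovery.

3. Calibrate before using the root samples, because these expectations come from DNA and one bead formulation. RNA, adapter modifications and any PEG left from ligation can shift them. Run the adapter and a product-sized control separately at 38%, 41% and 44%, comparing input and eluate by fluorometry. Then check a mixture on a denaturing gel.

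4. Bind your samples at the best concentration, collect the beads on a magnet and save the supernatant. Wash and elute the product.

5. To retrieve the adapter, recalculate for 54.5% using the original 40 µl. If you started at 41%, add another 117.7 µl of beads and 196.2 µl of isopropanol to the supernatant, then bind, wash and elute. This fraction will also contain product missed in the first round.

6. Divide the amount required by your fractional recovery. If that is 0.8, start with at least 25 ng of ligated product to finish with 20 ng.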